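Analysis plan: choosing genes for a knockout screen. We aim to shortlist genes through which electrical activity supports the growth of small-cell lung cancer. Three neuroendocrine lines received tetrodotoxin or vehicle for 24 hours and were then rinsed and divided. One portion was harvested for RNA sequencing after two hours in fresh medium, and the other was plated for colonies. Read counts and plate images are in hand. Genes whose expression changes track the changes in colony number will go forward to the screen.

Labelling the treated samples "silenced" could reverse the meaning of the shortlist. Excitable cells can compensate for a day of block and become hyperactive on release. Both readouts were collected after release, so genes induced by firing could appear to be repressed by it, and extra colonies could suggest that firing restrains growth.

We will therefore proceed as follows.

1. We will relabel the existing samples "washout" and analyse them as possibly stimulated.
2. We will repeat the experiment with vehicle, washout and continuous 1 µM tetrodotoxin, keeping the blocker present until harvest or counting in the continuous arm. A non-excitable line, which should not respond, will receive the same treatments.
3. We will measure the activity marker phospho-CREB before, during and repeatedly after block. Rebound firing is inferred and its duration is unknown, so we will also check it, and the block itself, by calcium imaging.
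4. We will rank genes using continuous block versus vehicle, in lines where verified inhibition reduces colonies.

Opposite changes after washout will count only as supporting evidence.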